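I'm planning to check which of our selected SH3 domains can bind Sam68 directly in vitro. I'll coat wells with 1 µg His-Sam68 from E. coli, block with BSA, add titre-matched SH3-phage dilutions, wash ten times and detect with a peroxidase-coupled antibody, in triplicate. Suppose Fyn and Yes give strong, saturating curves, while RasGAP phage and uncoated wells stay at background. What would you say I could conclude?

My first thought is whether the phage could simply be sticking to the well. But the uncoated wells stay at background, which rules out plastic and BSA, and the RasGAP phage has the same coat at the same titre, so the particles themselves aren't sticking to Sam68. The signal needs both Sam68 and a particular SH3 domain, and it saturates as you'd expect for a limited number of sites.

Could something be bridging them? Both components are made in bacteria, so there is no mammalian adaptor present, and Sam68 has proline-rich motifs of the kind that Src-family SH3 domains recognise. Bacterial Sam68 should also be essentially free of tyrosine phosphorylation. The curves give apparent binding strengths, since phage titre isn't the concentration of displayed domain, but you don't need a dissociation constant for this question.

I'd conclude that the Fyn and Yes SH3 domains bind Sam68 directly and specifically in vitro, without needing other mammalian proteins or tyrosine phosphorylation, while the RasGAP construct shows no detectable binding under these conditions.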